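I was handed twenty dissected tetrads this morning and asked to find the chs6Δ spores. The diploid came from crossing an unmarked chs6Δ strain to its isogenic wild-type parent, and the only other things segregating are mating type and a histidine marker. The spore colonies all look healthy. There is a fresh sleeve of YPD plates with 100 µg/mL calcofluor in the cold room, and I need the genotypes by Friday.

Could these plates mislead me? They could if I were seeking slight chitin recovery in trafficking double mutants, since this dose can inhibit those without any chitin gain. I would then want neutral-buffered synthetic complete medium at about 50 µg/mL. But no second trafficking mutation is segregating here, and wild type versus chs6Δ is a large difference. The YPD plates will do. I'll spot the spores beside both parents, with and without dye, grow them at 30°C, and expect two resistant chs6Δ spores per complete tetrad.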